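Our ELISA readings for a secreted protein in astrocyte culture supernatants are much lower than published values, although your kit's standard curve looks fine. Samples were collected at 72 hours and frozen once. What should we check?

First check whether your cultures really match the published ones, since a good standard curve only shows that the assay works in diluent. Compare cell number, medium volume, serum, astrocyte source and stimulation, and convert to amount per million cells. Many astrocyte products are low without activation, and cytokine responses in papers can reflect contaminating microglia. A stimulated positive control and half the medium volume are useful next steps.

Next comes interference from the medium. Spike a midrange amount of standard into your supernatant, fresh medium and kit diluent, and run samples neat and at 1:2, 1:4 and 1:8. Recovery outside roughly 80 to 120%, or corrected values that rise with dilution, means you should dilute further or make the standards in matching medium.

If recovery is good, consider loss before the assay. One freeze is usually harmless, but protein can degrade or be taken up over 72 hours. Compare 24, 48 and 72 hour collections, fresh and frozen. Spin out debris and store at minus 80°C in low-binding tubes, adding 0.1% BSA if serum-free.

Finally, confirm that the kit recognizes your species and the secreted form. TGF-beta, for example, needs acid activation. Kits can also differ severalfold in calibration, so if everything else passes, run a few samples with the kit used in the paper.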